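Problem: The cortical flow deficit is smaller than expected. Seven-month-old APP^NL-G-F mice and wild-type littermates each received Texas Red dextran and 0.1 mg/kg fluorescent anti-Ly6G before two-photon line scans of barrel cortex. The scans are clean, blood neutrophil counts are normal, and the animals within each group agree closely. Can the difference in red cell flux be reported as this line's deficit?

Report it as the deficit after anti-Ly6G, a probable underestimate. Even this non-depleting dose can raise flow in amyloid mice, probably by loosening neutrophil adhesion. Wild-types have few stalls to release, so identical injections can narrow the gap.

To obtain the untreated deficit, scan before giving antibody or use an antibody-free cohort. Count stalls as stationary shadows in the dextran, and label neutrophils last.

Evidence is thin and laboratories disagree, so check your preparation. Scan the same vessels before and after antibody or vehicle in both genotypes, and test the genotype-by-treatment interaction.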